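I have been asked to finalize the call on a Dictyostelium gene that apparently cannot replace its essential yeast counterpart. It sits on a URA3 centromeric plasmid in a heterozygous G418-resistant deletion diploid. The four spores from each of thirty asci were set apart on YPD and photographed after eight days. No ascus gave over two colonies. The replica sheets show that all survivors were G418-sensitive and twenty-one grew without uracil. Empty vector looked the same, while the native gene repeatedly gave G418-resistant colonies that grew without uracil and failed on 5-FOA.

The spores were individually placed on nonselective medium, which means these are already tetrad data. I would distrust a negative from a sporulated culture spread on Magic Marker medium. That assay can miss perhaps a third of real rescue, possibly because weak growth is lost among background colonies. Here each spore had its own position and no background to hide in, so I can read the records in the ordinary way.

First, I check the timing. Small, partially rescued colonies need about a week, and these had eight days.

Second, I look at survival. Rescue should give some tetrads with three or four colonies, and I would count even a tiny third one if its markers fitted. No tetrad has more than two.

Third, I read the markers. A rescued spore would resist G418, grow without uracil, and fail on 5-FOA. Every survivor is G418-sensitive, so none carries the deletion.

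Fourth, I ask whether enough spores were tested. Twenty-one wild-type spores carried the plasmid, so roughly as many deletion spores should have received it. That clears the rule of thumb of about fifteen.

Fifth, I check the controls. The native gene rescues and empty-vector deletion spores die, so I have no reason to leave the gene unresolved.

I will enter "does not complement" in the dissection column and mark selective plating as not done. No further dissection is needed. My note will say that the result applies to this construct, since expression, localization, or codon usage could explain it without any difference in protein function.

If we later adopt bulk plating, I should check its negatives against tetrads in our own hands, because the evidence on missed rescue is slim and other labs' results are mixed. That has no bearing on this call, which can go out today.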